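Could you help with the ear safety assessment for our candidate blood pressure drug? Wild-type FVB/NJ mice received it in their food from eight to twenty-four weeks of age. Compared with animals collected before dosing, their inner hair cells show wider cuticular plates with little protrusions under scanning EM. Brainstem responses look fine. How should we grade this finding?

Hold off grading until you have examined twenty-four-week-old FVB/NJ mice fed drug-free food. In this strain, plates can widen and form knobs by around four months despite good hearing, so your predose comparison may blame the drug for aging. That observation rests on a single colony, and your controls will test it.

Match cochlear position and viewing angle, and set your grades from those controls. Because surface views cannot reliably separate aging from injury, examine radial sections by transmission EM. Accept homogeneous, dense plates as normal, and count discontinuous or displaced ones as damaged.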